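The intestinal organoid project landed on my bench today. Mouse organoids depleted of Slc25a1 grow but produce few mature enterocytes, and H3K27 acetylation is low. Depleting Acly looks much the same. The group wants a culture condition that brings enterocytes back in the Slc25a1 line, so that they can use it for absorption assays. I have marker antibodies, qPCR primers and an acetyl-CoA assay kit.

I must not pick the winner with that kit. ACSS2 could score well on it and still cost me enterocytes. In airway progenitors with this same block, the enzyme raises acetyl-CoA, yet with acetate it makes ciliated differentiation worse. The reason may be separate pools or harm from overexpression, and I do not know whether gut cells share the problem.

So citrate is my lead candidate. I will look for its importer, Slc13a5, express it if needed, and compare wells with and without citrate, checking that levels inside the cells rise. I should warn the group that recovery may be incomplete. A depletion-resistant wild-type carrier will be my benchmark, against an equally expressed transport-dead version.

Acetate gets its own plate. After finding out how much our medium already contains, I will cross supplementation with ACSS2 expression in normal and depleted organoids, watching for losses as well as gains.

I will rank conditions by enterocyte numbers and marker mRNA, backed by early accessibility and H3K27 acetylation at enterocyte genes. Goblet counts will flag a broader block.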